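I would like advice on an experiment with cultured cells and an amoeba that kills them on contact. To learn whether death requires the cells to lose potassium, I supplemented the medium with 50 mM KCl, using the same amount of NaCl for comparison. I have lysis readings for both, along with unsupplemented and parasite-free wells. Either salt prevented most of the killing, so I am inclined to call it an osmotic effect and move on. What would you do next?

Both of your salts have pushed killing close to its floor, where even a severalfold difference in potency would barely show. Sodium and choline salts can themselves block amoebic killing at 50 mM, so your question is still open.

Dilute KCl, NaCl and choline chloride twofold from 50 down to about 1.5 mM added, keep an unsupplemented reference, and note the medium's own potassium. Run potassium sulfate at half those molarities to supply equal potassium without chloride. Add the salts just before the amoebae and read lysis at about an hour. Subtract the matching parasite-free release, discard doses that are harmful alone, and call unsupplemented killing 100%.

Fit killing = B + (100 − B)/(1 + (c/IC50)^h), with c the added cation concentration, B the floor, h the slope and IC50 the midpoint. Report floors and confidence intervals. Protection is potassium-selective if each control's IC50 reliably exceeds that of KCl and the two potassium salts agree.

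Because the amoebae meet the salts too, follow up by silencing host potassium channels and checking that potassium leaves before lysis.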